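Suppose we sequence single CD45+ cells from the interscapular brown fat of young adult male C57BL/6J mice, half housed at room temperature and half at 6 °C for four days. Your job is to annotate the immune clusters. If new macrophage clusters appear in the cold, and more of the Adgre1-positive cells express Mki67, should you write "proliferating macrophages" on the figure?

These data arise from two separate changes. In this tissue at day four, new macrophages accumulate, while immune proliferation transcripts lie mostly in dendritic cells. The monocyte-derived dendritic cells also express Adgre1, the F4/80 gene, so that marker cannot name a dividing cell. Annotate first, using Cd209a for monocyte-derived dendritic cells, high Irf8 and Naaa for type 1 dendritic cells, Folr2 and Mrc1 for resident macrophages, and Trem2 and Gpnmb for lipid-handling macrophages. Then overlay Adgre1, Birc5 and Mki67. Write "proliferating macrophages" only where the cycling cells have a macrophage identity.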